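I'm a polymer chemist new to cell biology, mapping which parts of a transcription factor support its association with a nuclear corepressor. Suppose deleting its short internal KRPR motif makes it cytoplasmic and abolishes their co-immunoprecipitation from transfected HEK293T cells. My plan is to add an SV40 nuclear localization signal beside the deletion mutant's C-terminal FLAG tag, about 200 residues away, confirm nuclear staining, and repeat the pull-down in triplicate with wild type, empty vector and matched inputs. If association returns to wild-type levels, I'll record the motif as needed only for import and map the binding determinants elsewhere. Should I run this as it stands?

The rescue is meant to restore location while leaving the motif absent, so its interpretation depends on whether the added sequence supplies anything besides import. Matched inputs address expression differences, empty vector addresses background binding to the beads, and staining checks delivery to the nucleus. Interference with the neighbouring FLAG tag would show up as poor bait recovery.

The chemistry of the replacement is harder to dismiss. KRPR is a short, strongly cationic patch, and the SV40 signal, PKKKRKV, is another. If the original motif also contacts an acidic surface on the corepressor, the SV40 sequence might replace that contact. The mutant would then enter the nucleus and bind normally even though KRPR is part of the native binding site. Triplicates would simply reproduce the ambiguity.

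A separation of 200 residues makes substitution unlikely for a contact requiring precise geometry. However, distance along a chain is not distance in space, and transcription factors often contain long disordered regions. A charged patch on a flexible tail could plausibly reach the same surface. An import-only role remains quite possible, but substitution is credible enough that this rescue should not exclude the motif from further mapping.

The two explanations separate if import is restored by a chemically different signal. The M9 sequence from hnRNP A1 is rich in glycine and aromatic residues, lacks a comparable basic cluster, and uses transportin for entry. Recovery of binding with M9 would strongly suggest that KRPR is dispensable for association. Recovery with SV40 alone, despite similar nuclear accumulation, would point to a contribution from the basic patch.

The experiment should therefore be run with one addition, an M9 version of the deletion mutant, and the motif recorded as needed only for import if that construct also restores association.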